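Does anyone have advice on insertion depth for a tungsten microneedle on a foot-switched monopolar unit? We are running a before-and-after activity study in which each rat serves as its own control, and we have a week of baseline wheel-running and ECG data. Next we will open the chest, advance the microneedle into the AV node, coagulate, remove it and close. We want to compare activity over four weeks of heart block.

What stands out is that you remove the needle after firing it inside the heart. Tungsten can stick too, and freeing it risks a deadly rent in the wall. No insertion is needed for durable block. Fit a blunt, polished electrode around 0.8 mm across and hold it lightly against the muscle separating the fat pad from the aorta. Avoid 2 mm ends, which generally brush the aorta and cause fatal bleeding. Reports from different labs conflict, so try a few animals and track both deaths and block through week four.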